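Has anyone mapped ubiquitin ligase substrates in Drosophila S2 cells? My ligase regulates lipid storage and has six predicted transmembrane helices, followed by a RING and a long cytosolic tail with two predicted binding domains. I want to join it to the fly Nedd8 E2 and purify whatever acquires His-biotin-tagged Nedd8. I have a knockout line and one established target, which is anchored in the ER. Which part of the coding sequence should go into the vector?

The usual first choice is everything except the RING, on the reasoning that the fusion must sit in the ER to meet an ER target. That can leave you with plenty of protein and hardly any labeling. A fusion does not necessarily need an anchor to tag an anchored target, and a short piece of the tail may work far better.

Clone three RING-free versions together: the smallest tail domain likely to bind substrates or ubiquitin chains, a piece covering both binding domains, and the long version. Do not dismiss a domain because it is annotated as binding only ubiquitin or an E2.

Transfect each with tagged Nedd8 into your knockout line, alongside an unfused ligase control. Blot for the fusion, for overall Nedd8 conjugation, and for modification of your established target. Only versions that beat the control on both activity readouts should go to proteomics, preferably two of them.

This advice rests on limited experience with mammalian AMFR, and soluble pieces may miss targets recognized inside the bilayer. Keep the long version if it proves active.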